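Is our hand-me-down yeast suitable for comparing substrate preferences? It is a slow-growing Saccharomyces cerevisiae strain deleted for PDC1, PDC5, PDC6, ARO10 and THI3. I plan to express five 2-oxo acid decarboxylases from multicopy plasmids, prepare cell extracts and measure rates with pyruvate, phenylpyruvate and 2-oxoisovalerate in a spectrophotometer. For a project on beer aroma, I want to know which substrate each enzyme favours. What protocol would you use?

Yes, it is suitable. A slow deletion host is a problem when growth rate stands in for enzyme activity, since it can hold strong and weak decarboxylases to the same pace. Your rates come from extracts in a cuvette. The strain only has to make each enzyme and lack competing activity, so the standard procedure applies.

1. Transform the five plasmids and an empty vector. Start three independent cultures of each in selective medium with a carbon source that supports them all, such as ethanol.

2. Harvest at a similar density during exponential growth, allowing as long as the strain needs. Wash the cells in cold buffer.

3. Break the cells with glass beads in cold buffer containing magnesium and thiamine diphosphate. Spin out the debris, keep the extracts on ice and measure their protein concentrations.

4. Set up the usual coupled assay with those cofactors, NADH and an excess of an alcohol dehydrogenase that accepts all three aldehyde products. Confirm that adding more coupling enzyme does not raise the rate.

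5. Record a baseline at 340 nm, add substrate and measure the initial slope. Keep temperature and pH constant, and blank each substrate separately, since phenylpyruvate contributes some absorbance.

6. Run two amounts of extract to confirm that the rate is proportional to protein. Cover a range of concentrations for each substrate.

7. Convert slopes to rates using the NADH absorption coefficient of 6.22 per millimolar per centimetre. Express them per milligram of protein and subtract the empty-vector value for the same substrate.

8. Compare substrates within each extract, using rates at stated concentrations or fitted Vmax/Km values. Ratios within an extract cancel differences in how much enzyme the cells made.

Keep your present strain, and report each enzyme's substrate profile with the variation among its replicate cultures.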